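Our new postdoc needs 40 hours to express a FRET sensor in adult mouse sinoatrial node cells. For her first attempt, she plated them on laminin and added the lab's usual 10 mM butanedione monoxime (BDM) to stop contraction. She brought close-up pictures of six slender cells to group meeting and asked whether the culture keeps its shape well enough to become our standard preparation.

Switch to 20 µM (S)-nitro-blebbistatin, and judge the culture from random, wide fields. BDM stops contraction, but expect the population to shorten and round up by 40 hours as it would in plain medium. A handful of cells stay slender, so even a deteriorating dish can supply six good pictures.

The nitro compound maintains both length and the share of spindle-shaped cells. Ordinary blebbistatin at about 6.5 µM maintains length, but sacrifices some spindles and has autofluorescence that interferes with FRET.

Plate on laminin with the drug and 10% serum. After four hours at 37°C, change to serum-free medium containing the drug and vector. Wash the drug out before functional measurements.

Because other groups have had mixed outcomes, verify the benefit before standardizing. Split about three pilot isolations among the nitro compound, BDM and no supplement. At 0 and 40 hours, record cells per field and calculate 100 × elongated cells / all cells, rounded ones included. Report midline length too, saying whether it covers rounded cells, since spindles can remain long while becoming scarce.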